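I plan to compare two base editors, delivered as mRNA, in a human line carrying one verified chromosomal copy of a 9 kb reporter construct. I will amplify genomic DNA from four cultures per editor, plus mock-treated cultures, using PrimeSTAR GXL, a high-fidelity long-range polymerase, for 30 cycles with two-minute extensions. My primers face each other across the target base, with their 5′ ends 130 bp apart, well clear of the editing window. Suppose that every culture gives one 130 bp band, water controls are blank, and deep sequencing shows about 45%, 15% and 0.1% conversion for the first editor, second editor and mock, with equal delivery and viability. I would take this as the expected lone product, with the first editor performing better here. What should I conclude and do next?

The question is whether anything other than better editing could produce one clean band and a threefold gap in conversion.

A long-range polymerase given two minutes could copy far more than 130 bp, so a hidden longer product deserves a look. On a circular plasmid or a tandem array, these primers could yield products spanning the whole construct. Here, however, the reporter is a verified single chromosomal copy, and the editors arrive as mRNA, bringing no plasmid. The inward-facing primers therefore have one intended interval to copy, and spare extension time does not lengthen it. The single band agrees with this.

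Selective amplification could inflate one editor's score if editing altered a primer site, but both sites lie well clear of the window. Deletions removing a primer site would also go unseen. Yet turning a true 15% into an apparent 45% would require losing two thirds of all reporter copies, entirely from the unedited group. Base editors generally cause deletions far less often than that, making this an implausible source of the gap.

Polymerase or sequencing errors could resemble conversion, but the mock cultures pass through the same process and read only 0.1%. Contamination with an edited amplicon would have to spare both the mocks and the water controls while tracking editor identity across four cultures each. Editing of reporter RNA would not register meaningfully in a genomic PCR without reverse transcription. Finally, unequal uptake or toxicity could make equivalent editors look different, but delivery and viability are equal.

None of these alternatives accounts for the result. The band can be accepted with high confidence as the expected product, and the first editor gives about three times the conversion of the second at this target, in this line, at the dose and time tested. The next step is to report the individual culture values and the difference with its confidence interval, treating cultures as the replicates, and take the first editor forward. No change to the PCR or additional control is needed.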